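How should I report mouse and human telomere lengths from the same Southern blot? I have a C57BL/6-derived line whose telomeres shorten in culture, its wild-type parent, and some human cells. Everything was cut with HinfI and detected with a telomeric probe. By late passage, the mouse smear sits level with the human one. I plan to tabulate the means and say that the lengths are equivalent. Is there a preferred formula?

Subtract the subtelomeric DNA before you compare species. Mouse subtelomeres have few restriction sites, so each HinfI fragment carries around 10 kb that is not telomere, while human fragments carry only a few kilobases. Your level smears therefore point to considerably shorter repeats in the mouse line, whose raw mean could be two or three times too high. A footnote would leave that conclusion wrong.

You can get the amount from a blot. Load wild-type, early and late samples equally, using fluorometry after digestion, on a pulsed-field gel. Repeat the short ones on constant-field 0.7% agarose, since pulsed fields can miss fragments under about 5 kb.

Slice each lane into background-corrected intensities ODᵢ at sizes Lᵢ. For each gel, plot the mean, ΣODᵢ/Σ(ODᵢ/Lᵢ), against the total signal, ΣODᵢ. If the points are linear, extrapolate to zero signal. No signal means no repeats, so the intercept is what you subtract.

Tabulate raw and corrected means with uncertainties, giving the human cells their own offset. If you lack a series, take off about 10 kb and call the mouse value approximate.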